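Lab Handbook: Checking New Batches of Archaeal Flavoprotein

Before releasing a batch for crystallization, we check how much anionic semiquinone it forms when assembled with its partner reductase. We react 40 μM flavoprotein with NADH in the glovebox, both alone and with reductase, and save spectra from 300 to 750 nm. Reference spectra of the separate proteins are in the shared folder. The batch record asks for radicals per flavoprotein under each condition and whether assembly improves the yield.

Fill in both yields from calibrated electron paramagnetic resonance (EPR). Assembly can increase the amount of semiquinone while decreasing its absorbance, so a fit to the shared references could fail a good batch. Such a fit accounts for NADH and hydroquinone but cannot recognize a spectrum altered by binding.

1. **Make a semiquinone stock.** Add dithionite anaerobically in small portions, stopping at the maximum of the 377 nm peak. Going further produces hydroquinone.

2. **Add reductase at working concentrations, with no further reductant.** Compare the result with the sum of the separate spectra, corrected for dilution. Starting from existing radical separates a change in color from a change in production.

3. **Identify the cause of any drop.** Use stopped flow to see whether it is rapid, check that the reductase stays oxidized, and verify by EPR that the radical remains. Electron transfer or an oxygen leak could otherwise be mistaken for binding.

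4. **Calculate the error as ΔA/(Δε × path length).** With a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹, a 0.05 loss in a 1 cm cell represents about 8 μM, a fifth of our protein.

5. **Calibrate with frozen 5–80 μM semiquinone standards.** Plot double integrals against concentration at fixed, nonsaturating settings, because saturation distorts the count. Use an independent spin standard unless conversion reaches one radical per protein.

6. **Quantify matched frozen endpoints with and without reductase.** This comparison decides the batch result. Include resting protein, which may carry its own signal, and reject lines far narrower than the expected 13–15 G.

7. **Check the balance near 650 nm.** The hydroquinone–NAD⁺ charge-transfer band gives a second estimate: radical = 2 × fractional decay × protein concentration. This requires complete initial complex formation, two semiquinones per decay, and no additional acceptors.

Do not enter rates based on these endpoints. The dimming is known from a single protein pair and may not apply to ours. If step 2 shows no difference when repeated for each relevant redox state, routine fitting is acceptable.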